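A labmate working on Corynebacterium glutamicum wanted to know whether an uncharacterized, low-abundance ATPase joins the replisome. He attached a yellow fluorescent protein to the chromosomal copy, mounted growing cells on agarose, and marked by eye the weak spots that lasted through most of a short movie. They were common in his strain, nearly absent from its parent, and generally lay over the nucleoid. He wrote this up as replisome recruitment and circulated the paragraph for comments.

The conclusion is premature, because his two strains differ in having a fluorophore at all. The parent measures only autofluorescence and noise. One might expect unbound molecules to blur away, yet free fluorescent protein can leave seemingly fixed spots in nearly a third of cells. The evidence for this is narrow, comes from E. coli, and is not consistent across labs, so he needs to find out what happens on his own microscope.

His priority should be a strain in which the ATPase coding sequence is deleted from the fusion and the fluorophore keeps the same promoter and translation signals. After comparing growth and brightness, he should score both strains in several independent experiments, tallying stable and fleeting spots separately. A background figure from another promoter will not serve.

If the stable-spot fractions are f for the fusion and b for the free fluorophore, the evidence lies in f − b. A few percentage points could be ordinary scatter. For a larger, repeatable difference, (f − b)/(1 − b) approximates the share of cells with detectable specific foci, provided the two kinds of spot arise independently.

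Location adds little, since background spots also avoid the poles. For any window he regards as fork-like, the chance expectation is its length divided by nucleoid length.

He should also tag replisome subunits of established copy number to learn how few molecules he can distinguish from background. Then he should image washed stationary-phase cells held in salts, verifying that growth has stopped and the subunits' signal has fallen. Heat-sensitive replication mutants are a risky substitute, because warming can itself remove foci.

Recruitment is supported only if the fusion beats both the free fluorophore and the non-replicating sample. An excess that persists without replication could be slow diffusion or general DNA binding. If there is no excess, he should write "not detected" and state his limit, leaving open smaller numbers, short visits, or binding at only some forks.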